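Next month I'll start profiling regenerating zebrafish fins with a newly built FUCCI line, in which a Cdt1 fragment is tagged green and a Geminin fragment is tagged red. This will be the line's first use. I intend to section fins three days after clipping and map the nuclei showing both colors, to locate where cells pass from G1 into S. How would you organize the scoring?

Establish what two colors mean in this line before mapping them. Some FUCCI reporters show both again from G2/M through mitosis, and experience varies across labs.

Stain with DAPI. Red-only early mitoses, together with near-G1 DNA in double-positives, justify your plan. Two-color early mitoses, or double-positives with twice the DNA of green-only nuclei, mean the map would mix phases.

In that case, start by trying EdU for a period spanning G2 plus M, long enough to label mitoses. Mark labeled double-positives as probable G2/M, and map the unlabeled ones as G1/S.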